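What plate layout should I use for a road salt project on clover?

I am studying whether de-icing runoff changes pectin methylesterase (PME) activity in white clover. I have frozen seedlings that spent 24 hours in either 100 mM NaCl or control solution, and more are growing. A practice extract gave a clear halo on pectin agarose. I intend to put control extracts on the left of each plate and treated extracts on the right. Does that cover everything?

Best answer: Running the two groups side by side is the customary design, but it gives both enzymes the same ionic environment. Salt seems to make existing PME work faster without increasing its amount, so you could erase the very difference you want to see. You need gels that differ in salt.

Start with at least three independent extracts from each group. Use 500 mM KCl for extraction to avoid giving the controls NaCl, and keep buffer volumes equal because potassium can influence PME too.

Your base gel is 1% agarose and 0.1% highly esterified pectin in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. The essential pair receives either water or 100 mM NaCl. A third gel with 100 mM NaNO₃ tests the need for chloride. Four more contain 5 mM CaCl₂ or 50 µM epigallocatechin gallate (EGCG), each with and without NaCl, and these additives should shrink the halos.

Put every extract on all seven gels at 5 µg protein per well. Add boiled extract to each, as additives can change staining. After a night at 37°C, stain with ruthenium red. Comparing one extract's halo areas across gels tests direct activation. Your left-right comparison on plain gel tests extractable activity.

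To see what happened in the plants, boil 2–3 mg of each group's alcohol-insoluble residue in 250 µL water for an hour, twice. Combine the supernatants and dot 5 µg total sugar onto nitrocellulose, beside controls de-esterified with Na₂CO₃ at pH 11. Detect de-esterified pectin with 2F4 plus JIM5 or LM18, since LM19 and LM20 may barely respond. Also blot seedlings given salt together with EGCG or calcium.

You can infer activation if salt enlarges halos, extractable activity holds steady, and co-treatment reduces the salt-induced wall signal. That will not identify a tissue or isoform, or prove sodium specificity. The supporting evidence is narrow and comes from Arabidopsis, so measure a dose response in clover, remembering that the base gel contributes about 100 mM sodium.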